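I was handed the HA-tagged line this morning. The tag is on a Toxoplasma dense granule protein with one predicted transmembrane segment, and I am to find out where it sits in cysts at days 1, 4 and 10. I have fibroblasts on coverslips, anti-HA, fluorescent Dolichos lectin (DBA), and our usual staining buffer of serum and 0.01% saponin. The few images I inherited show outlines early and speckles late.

Before I call that movement, I should think about the buffer. Cysts change in detergent sensitivity as they age, and continuous saponin can pull GRA5 off mature ones. Treating every age alike therefore won't protect me. My protein might be tolerant, as GRA7 is, so I'll pilot days 1 and 10.

After 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, one coverslip gets 0.01% saponin for just 10 minutes. Everything afterward must be detergent-free, which means making new block, antibody diluent, lectin solution and washes.

That will cost me DBA staining in the youngest cysts. I'll need two more coverslips per age, one kept in saponin and one in 0.2% Triton X-100, which opens up the day-1 wall and doubles as an extraction control. I'll find cysts by transmitted light and confirm them with a bradyzoite marker.

My readout is cysts with an HA rim divided by cysts imaged. If late rims survive only the pulse, I'll suspect extraction. The speckles would remain ambiguous, since they could be displaced protein or protein that pulsed staining cannot reach.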